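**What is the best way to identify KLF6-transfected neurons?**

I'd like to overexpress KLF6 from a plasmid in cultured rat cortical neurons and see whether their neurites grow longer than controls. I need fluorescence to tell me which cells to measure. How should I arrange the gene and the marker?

Put them on separate plasmids. The obvious single-plasmid option, KLF6-2A-mCherry, stimulates less growth in these neurons than untagged KLF6, so you could wrongly conclude that the gene does nothing. Why is unknown. You should expect to forfeit most of the roughly one-third length increase, though that estimate of the loss has little data behind it.

Any linked construct needs comparing with its untagged gene, even when a family member works that way. For your experiment, cotransfect four parts untagged KLF6 with one part EGFP, and compare against a matched inert control.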